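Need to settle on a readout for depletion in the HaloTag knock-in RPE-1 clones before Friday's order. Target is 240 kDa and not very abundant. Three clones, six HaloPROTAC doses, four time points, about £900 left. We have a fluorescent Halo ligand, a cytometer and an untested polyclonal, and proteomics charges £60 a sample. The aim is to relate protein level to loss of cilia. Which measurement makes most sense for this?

Use the fluorescent Halo ligand with flow cytometry. Your 72 conditions would cost £4,320 by proteomics, and a scarce 240 kDa protein is a poor prospect for quantitative blots with an untested antibody. The main uncertainty is whether the signal clears autofluorescence.

1. Before Friday, label parental cells and each clone, untreated and maximally depleted. Try 100 to 200 nM ligand for 30 minutes, then wash thoroughly. I'd want untreated signal around five times background to resolve partial depletion. If it's dim, order a far-red ligand such as JF646.

2. Check for competition, because HaloPROTAC occupies the same site as the dye and blocked protein can look degraded. Order the inactive enantiomer control and run matching doses. If it also lowers fluorescence, you need independent calibration before treating signal as abundance.

3. Run the full series, labelling at harvest. Subtract the parental median and normalise to each clone's vehicle control. Score ARL13B-stained cilia on parallel coverslips with identical serum starvation, including parental cells with and without HaloPROTAC.

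4. Reserve about £600 for ten proteomics samples: parental cells plus one clone untreated, at two intermediate levels and maximally depleted, all in duplicate. Ask first whether the facility can detect your target, ideally with a targeted assay. You need the parent because tagging can shift expression, and Halo signal can't tell you the normal level. Multiply each fraction remaining by the untreated clone to parent ratio, scaling the other clones by their untreated flow signals, and plot cilia against that.

If flow is too dim, scan labelled lysates on a 3 to 8% Tris-acetate gel, which separates your protein from background, although the competition caveat still applies.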